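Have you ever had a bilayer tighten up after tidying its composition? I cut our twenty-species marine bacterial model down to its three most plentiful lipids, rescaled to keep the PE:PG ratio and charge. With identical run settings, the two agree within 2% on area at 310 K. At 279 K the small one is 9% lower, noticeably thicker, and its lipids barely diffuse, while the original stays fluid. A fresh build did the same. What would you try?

Your trimmed model has very likely gelled at 279 K, a known risk when the minor unsaturated, branched or short chains that disrupt packing are dropped. Agreement at 310 K only shows that they match when fluid.

- Compare the two models' chain length, saturated fraction and branching to see what was lost.
- Restore two or three low melting species to match those totals, keeping PE:PG and charge. Try 20 to 30 mol% initially. You may need a lipid with no saturated chain.
- If it stays too tight, replace any 18:1 Δ11 with oleoyl (Δ9), even if non-native, since kinks nearer mid-chain disrupt packing more. This may not hold for your mixture, so test both.
- Start from a fluid 310 K patch and run replicates for about 1 µs at 279 K, since gelling can lag. Compare area, thickness, tail order and diffusion with the original.

A run at 274 K will help show whether you have any margin. If six to eight species still order, or you need permeability, compressibility or lipid sorting, keep all twenty, which cost essentially the same to simulate.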